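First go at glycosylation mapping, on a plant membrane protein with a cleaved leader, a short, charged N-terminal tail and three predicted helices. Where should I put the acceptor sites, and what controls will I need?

I'd make four constructs, each with a single site in the N-terminal tail, the first loop, the second loop or the C-terminal tail. A cleaved ER leader should put the N-terminus in the lumen, so you expect glycosylation in the N-terminal tail and second loop only. Check first that the leader isn't a chloroplast or mitochondrial transit peptide, since the method only reports ER insertion.

Remove any native sites by changing asparagine to glutamine. Use threonine-containing sites, which work better than serine ones, and avoid proline within or just after them. Keep the asparagine about 15 residues from any helix so the transferase can reach it, and away from the extreme C-terminus, where modification is inefficient.

Your short tail will probably need a neutral glycine and serine spacer, as may short loops. Preserve the first five or six mature residues to protect leader cleavage, and keep charged residues beside their helix, since they help set its orientation. Put any tag at the C-terminus.

Translate in reticulocyte lysate with labelled methionine and rough microsomes, typically 1 to 2 µL of membranes per 25 µL, for 60 to 90 minutes at 30°C. Each glycan adds about 2.5 kDa. Warm samples at 37 to 50°C before loading, because boiling can aggregate membrane proteins.

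Run every construct without membranes, with membranes, and with membranes followed by Endo H. Include a known glycoprotein to check the microsomes, and your site-free version to show cleavage alone. That one matters because losing the leader and gaining a glycan can almost cancel on a gel. Extraction with 0.1 M sodium carbonate will check integration.

An unused site may be cytosolic or merely inaccessible, so support negatives with a longer spacer or proteinase K digestion with and without detergent. Acidic residues between the leader and a closely following site may also leave it unused despite being lumenal. This doesn't always happen, so if your tail is acidic and scores negative, check by moving the site further into the neutral spacer. If the pattern is ambiguous, truncate after each helix and add a glycosylation reporter. For confirmation in plant membranes, express the key constructs transiently in Nicotiana benthamiana.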